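What does a bright positive control guarantee? In mice engineered to report inflammation, endotoxin makes lung sections stain strongly, while carbon particles can inflame the lung and leave no stain, probably because the signal is too faint. Passing a test with a powerful responder says little about whether feebler ones will show.

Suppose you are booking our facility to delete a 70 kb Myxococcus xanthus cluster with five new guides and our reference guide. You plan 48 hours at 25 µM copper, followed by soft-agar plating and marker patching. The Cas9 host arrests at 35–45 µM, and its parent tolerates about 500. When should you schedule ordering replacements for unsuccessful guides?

That schedule hangs on a single mild test, in which anything below threshold looks dead. Our reference guide, like endotoxin, can succeed while yours, like the particles, leave no trace. Ordering straight after that screen could replace usable guides that probably just needed more Cas9.

Here the remedy is a stronger input. The concentration that arrests growth is not the limit for editing, because cells can survive several times as much for one generation.

Please order only after a pulse test, and allow about two weeks for it, in parallel if you wish. Grow for 48 hours without inducer, wash, and give 200 µM copper for four hours, omitting selection for any marker that repair removes. Plate without inducer for five to seven days, then patch about 300 colonies per guide. Replace those that still yield no PCR-confirmed deletion.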